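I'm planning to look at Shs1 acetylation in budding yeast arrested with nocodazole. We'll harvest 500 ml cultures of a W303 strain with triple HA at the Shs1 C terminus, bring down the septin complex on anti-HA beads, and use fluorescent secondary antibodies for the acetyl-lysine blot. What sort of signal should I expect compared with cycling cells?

Before thinking about the arrest, notice that every molecule you score will have an artificial extension. Even a short one can obstruct a working surface or create a contact, without visibly troubling the cell. People mapping the RNA targets of small molecules face something comparable. A modest capture tag on their probe can swamp the real target with background, probably through weak binding by the tag or linker.

Your extension is HA, and it adjoins a tail that Shs1 needs for its acetylation signal. In cycling cells the known result is a loss, so expect little signal in that lane and suspect the same after arrest. You might then decide that Shs1 is unacetylated, or that arrest makes no difference. The HA evidence is qualitative, and poorer recovery may contribute, but C-terminal GFP clearly lowers the signal per unit protein.

A terminal tag can suppress Shs1 acetylation, and being only 3 kDa is no protection you can count on. Use a Cdc11-GFP strain with Shs1 left untagged. Wash the captured complex in 300 mM sodium acetate with 0.5% NP-40, and resolve Shs1 from Cdc3 on 7.5% gels. Silver-stain part of each eluate and blot the rest, ideally with two acetyl-lysine antibodies. Then compare arrested and cycling cells by signal per amount of native Shs1.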